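Adding tests adds little certainty when a single fault could mislead every one.

Consider airway cultures filmed after chemical exposure. Ciliary beat rate and moving area can both suggest activity in largely dead tissue, perhaps because loose cells keep the image flickering. Since both are calculated from that flicker, it takes a separate viability assay to establish survival.

Or consider protein export, timed by unhooking a fluorescent cargo inside a cell. After long starvation this reporter can lag while other assays show normal transport, possibly because unhooking is slow. More cargoes on that hook cannot decide the matter. Progress in either case requires a different kind of measurement.

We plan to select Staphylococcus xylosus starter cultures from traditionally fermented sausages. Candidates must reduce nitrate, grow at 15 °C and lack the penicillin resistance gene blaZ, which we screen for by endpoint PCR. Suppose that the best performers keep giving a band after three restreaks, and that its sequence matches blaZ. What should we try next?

Another restreak and PCR would be one more cargo on the same hook, and another Sanger read one more number from the same film. Each would register even a trace of template from the sausage community. We might discard excellent starters for a gene they lack.

A stubborn, sequence-verified band does not make an isolate a carrier. Template a thousand to millions of times below carrier levels can still be detected after five passages, so change the measurement.

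1. Using early purified cultures, run replicate qPCRs for blaZ and single-copy tuf, with a verified carrier, a noncarrier and an extraction blank.
2. Correct for efficiency, and reject candidates with roughly one or more copies per genome.
3. Record values around 0.001 or lower as traces, whose source could be free DNA, rare cells or contamination. Test individual colonies for intermediate values.
4. Sequence the finalists' genomes, and search both assemblies and raw reads for blaZ before accepting them.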